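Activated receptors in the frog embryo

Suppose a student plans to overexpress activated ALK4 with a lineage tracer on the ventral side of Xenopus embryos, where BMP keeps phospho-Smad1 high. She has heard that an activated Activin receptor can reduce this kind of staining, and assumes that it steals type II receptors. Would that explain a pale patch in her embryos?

In flies, activated Baboon erases the wing pouch phospho-Mad gradient despite raising phospho-Mad in cultures overexpressing Mad. Competition for a type II receptor is the favored hypothesis, although excessive dSmad2 activity remains a candidate. Pale staining in frogs would not distinguish such causes.

First compare traced with untraced ventral cells, alongside tracer-only embryos. Separately, test production by depleting Smad2/3 with and without ALK4, then repeat with BMP type I receptors knocked down. She should accept competition only if extra type II receptor, controlled against that receptor alone, restores staining that requires BMP type I receptors.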